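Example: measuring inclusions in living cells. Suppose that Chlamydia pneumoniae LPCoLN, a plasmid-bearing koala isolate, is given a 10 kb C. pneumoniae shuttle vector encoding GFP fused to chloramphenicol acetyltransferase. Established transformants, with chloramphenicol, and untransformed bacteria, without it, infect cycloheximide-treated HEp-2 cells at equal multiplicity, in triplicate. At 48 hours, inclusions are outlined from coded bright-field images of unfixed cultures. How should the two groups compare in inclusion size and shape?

The comparison depends on whether carrying the vector, or growing in chloramphenicol, changes how the bacteria fill an inclusion. The drug deserves the first look because only one group receives it. Chloramphenicol slows bacterial translation, so incomplete protection would give small inclusions. However, these are established transformants, already selected for growth in the drug, and the acetyltransferase inactivates it catalytically and generally works well as a GFP fusion. Any effect on host mitochondrial translation should be modest at ordinary selection concentrations over two days, particularly with host growth already arrested by cycloheximide in both groups.

The vector could also displace the native plasmid, since related replicons tend to be incompatible. That would matter if plasmid functions were lost. However, a C. pneumoniae shuttle vector of 10 kb has room for the whole plasmid of roughly 7.5 kb plus the marker and cloning origin, so it should supply the same genes. Displacement would amount to swapping one working plasmid for another.

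That leaves the cost of the extra DNA and protein. Several copies of a vector roughly 2.5 kb larger than the native plasmid add only about one or two percent to a 1.2 Mb genome, and a single reporter is usually well tolerated. Inclusion diameter is also insensitive to modest changes in growth: for a roughly spherical inclusion, a 20 percent loss of volume reduces it by only about 7 percent, well within the usual spread between inclusions.

I would expect the two groups to look essentially alike at 48 hours, with similar rounded inclusions and largely overlapping size distributions. The transformants will fluoresce, but should show no appreciable difference in size or shape by bright-field.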